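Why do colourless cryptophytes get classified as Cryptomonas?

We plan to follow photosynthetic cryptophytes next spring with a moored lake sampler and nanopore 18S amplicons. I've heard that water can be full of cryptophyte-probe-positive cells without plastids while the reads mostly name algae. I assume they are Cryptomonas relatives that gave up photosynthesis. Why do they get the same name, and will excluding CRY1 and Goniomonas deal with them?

Best answer: You are treating a plausible explanation as settled. Such cells are indeed abundant in Římov Reservoir in spring, with CRY1 a small minority at the surface before the bloom, and most metagenomic cryptophyte reads there fall under Cryptomonas or Teleaulax/Plagioselmis. Close kinship would explain that, but so would a probe that also sticks to unrelated flagellates. The coincidence doesn't tie those cells to those reads, and it needn't carry over to your lake or amplicons.

Your exclusions therefore can't guarantee a photosynthetic curve, and a longer read still doesn't show you a plastid.

Have the sampler deliver a parallel aliquot into a dark bottle containing Lugol's at every collection. Use settling chambers to count and size cryptophytes with plastids. Choose six to eight dates bracketing the bloom, and compare counts with filtered amplicons as fractions of the same taxa, restricted to the sizes your sampler collects.

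With good tracking, use the amplicons for relative abundance and spot-check by microscope. With poor tracking, build the mooring's photosynthetic record from counted biovolume.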